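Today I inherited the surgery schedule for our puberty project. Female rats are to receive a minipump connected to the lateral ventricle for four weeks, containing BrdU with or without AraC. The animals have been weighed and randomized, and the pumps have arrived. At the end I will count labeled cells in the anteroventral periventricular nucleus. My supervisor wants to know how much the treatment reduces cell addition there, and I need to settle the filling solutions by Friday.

My first question is whether the drugs will get to the dividing cells. A shared ventricular pump becomes a problem for lateral targets such as the medial amygdala, where it appears neither to label nor to suppress new cells. That would call for systemic BrdU and a separate test of AraC. But my nucleus borders the third ventricle, in the territory this route serves. I will keep the plan.

I will prepare 4.5 µg/µL BrdU in artificial cerebrospinal fluid for everyone and include 33 µg/µL AraC for the treated group. At 0.11 µL/h for 28 days, that supplies about 12 µg of BrdU and 87 µg of AraC a day. There is no reason to add daily injections.

After confirming cannula placement, I will count coded sections and report 1 − (mean AraC count ÷ mean vehicle count). At this age I should plan for partial suppression, perhaps a third. Other periventricular regions will be affected too, so I cannot attribute any later reproductive change to this nucleus alone.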